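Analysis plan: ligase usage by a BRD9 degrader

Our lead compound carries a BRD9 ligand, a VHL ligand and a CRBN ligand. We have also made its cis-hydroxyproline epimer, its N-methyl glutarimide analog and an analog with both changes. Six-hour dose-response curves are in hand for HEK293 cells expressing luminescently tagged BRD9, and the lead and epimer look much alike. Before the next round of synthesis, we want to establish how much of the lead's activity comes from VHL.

**Primary comparison.** We will test the unchanged lead in matched wild-type and VHL-knockout cells, with CRBN knockouts alongside. The existing curves leave VHL's contribution unresolved. An epimer can reach a higher intracellular concentration and drive enough extra degradation through CRBN to conceal a substantial loss.

If knockouts are unavailable, we will pretreat with 20 µM VH298 or pomalidomide and verify each blockade with a single-ligase degrader.

**Estimation.** At each dose, we will fit the fraction of BRD9 remaining to F(t) = 1 − Dmax × (1 − exp(−λt)), where Dmax is the maximal fractional loss and λ is the rate constant. After excluding doses with a hook effect, we will plot λ against concentration and take the plateau as λmax.

If the two knockout plateaus sum to the wild-type value, we will treat the ligases as apparently additive and approximate VHL's share as λmax(CRBN knockout)/λmax(wild type). We will report no detectable VHL benefit only if its removal changes neither rate nor potency.

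**Comparability of the epimer.** Lead and epimer should overlay in VHL knockouts, where both depend on CRBN. Greater epimer potency there will indicate a VHL-independent advantage.

**Exposure.** We will measure CRBN tracer displacement by NanoBRET and calculate R = IC50(live)/IC50(lysed) for both compounds. Equal lysed values with a lower epimer R will suggest greater intracellular availability. Readings at two, six and eight hours will show whether a gap develops over time.

**Controls.** We require no degradation by the epimer in CRBN knockouts, by the N-methyl analog in VHL knockouts, or by the doubly disabled analog in any line. Viability will not serve as an endpoint, because inhibition alone can slow growth.

**Limitations.** Evidence for the exposure effect is narrow and indirect, so we assume neither its size nor its direction. Clonal differences may exaggerate knockout shifts, which we will check in independent clones.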